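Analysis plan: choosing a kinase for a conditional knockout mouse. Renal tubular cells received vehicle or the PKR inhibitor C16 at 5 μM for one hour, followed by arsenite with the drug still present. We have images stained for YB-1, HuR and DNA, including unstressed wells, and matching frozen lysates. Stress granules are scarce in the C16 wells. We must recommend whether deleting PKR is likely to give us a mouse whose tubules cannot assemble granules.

The recommendation depends on whether PKR inhibition explains the loss. This C16 regimen can nearly eliminate granules while eIF2α phosphorylation stays high. Like actinomycin D, it sends nuclear HuR and TIA-1 into the cytoplasm, where they may keep released mRNA soluble.

We will first divide mean nuclear by mean cytoplasmic HuR intensity in each cell, with and without arsenite. Ratios below the matching vehicle values will indicate relocation.

Against that ratio we will plot YB-1 granule signal, defined as total granule area × (mean granule intensity − surrounding cytoplasmic intensity). We will also blot the lysates for phosphorylated and total eIF2α. Sustained phosphorylation would place the block downstream or in parallel.

If HuR has moved, these images cannot justify the mouse. We will recommend breeding only if granules also fail after genetic PKR depletion, or under conditions that inhibit PKR while leaving HuR nuclear.

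The link between relocation and suppression is correlative and comes from one cell line, so we will report any shift as an indicator without claiming it as the cause.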